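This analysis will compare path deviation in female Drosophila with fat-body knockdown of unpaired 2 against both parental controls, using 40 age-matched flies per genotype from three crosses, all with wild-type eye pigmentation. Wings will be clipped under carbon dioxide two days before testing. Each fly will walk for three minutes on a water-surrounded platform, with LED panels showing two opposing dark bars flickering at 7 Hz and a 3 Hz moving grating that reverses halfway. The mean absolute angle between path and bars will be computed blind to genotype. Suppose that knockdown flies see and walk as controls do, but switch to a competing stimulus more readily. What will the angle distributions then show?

I picture the fly first going under carbon dioxide and waking with clipped wings. Anaesthesia can disturb behaviour for hours, but she has two days to recover, and the controls get the same treatment. A lingering effect would have to differ by genotype to matter, which seems unlikely when vision and walking are equivalent.

Next she is lifted from her vial and set on a bright platform surrounded by water. She may be startled for some seconds, but being unable to fly or leave is what drives her to walk between the bars. Could she lose the state of interest on the way? Unpaired 2 signals nutritional sufficiency, so a long wait without food could make controls resemble knockdowns. That would probably take hours, though, and a transfer from food followed by a three-minute trial is far too short. The knockdown itself persists throughout.

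Now the flickering bars draw her along their axis while the grating pulls her into turns. Whenever she follows the grating, her path swings away from the bars. At 90 seconds it reverses and she veers the other way. Signed angles would cancel, but absolute angles count both halves. I wonder whether the grating could overwhelm every fly, leaving no room for a difference. Controls would have to be near chance, roughly 45 degrees when measured to the better-aligned bar, but dark flickering bars are strong targets, so I expect them to retain substantial fixation.

I therefore expect the knockdown distribution to have a lower peak near zero and more weight at large angles, with per-fly mean absolute deviations shifted above those of both parental controls, though overlapping them. The shift should appear in both halves of the trial, with the turning direction reversing along with the grating. Given equal vision and walking, that larger deviation would reflect readier capture by the competing stimulus.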